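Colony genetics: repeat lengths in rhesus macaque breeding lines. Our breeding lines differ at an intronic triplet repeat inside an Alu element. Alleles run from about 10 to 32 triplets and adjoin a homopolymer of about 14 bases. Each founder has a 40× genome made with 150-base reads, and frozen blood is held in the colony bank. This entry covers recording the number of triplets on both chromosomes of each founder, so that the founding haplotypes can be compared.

Size every founder by deep long-read amplicon sequencing. At a human repeat of this kind, standard short-read callers can disagree with amplicons in most carriers of longer normal alleles, even though those alleles fit within a read. The rate in macaques may differ, but the same shortage of reads applies.

Expected spanning reads per allele are roughly (C/2) × (R − L − 2F)/R, where C is depth, R is read length, L is repeat length including adjacent homopolymers, and F is the required flank. With 15-base flanks, our longest allele gets 20 × (150 − 110 − 30)/150, or about one read, before any losses from mapping within an Alu.

1. Assign SNP haplotypes from the existing genomes, which are well suited to identifying informative animals.
2. Extract DNA from every animal being compared. A missed allele can look like a clean homozygote, so retesting only doubtful calls leaves errors behind.
3. Run long-range PCR from unique flanks to avoid other Alu copies. Record gel sizes as a cross-check.
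4. Sequence purified products to about 3,000 nanopore reads through the repeat per animal. This is a working target, as the minimum is unknown. Keep one basecalling model, because switching can shift counts.
5. Genotype with a long-read caller such as TRGT, holding repeat boundaries fixed so that counts are comparable.
6. Inspect individual reads, especially where a call conflicts with the gel or haplotype. PCR can stutter and favor shorter alleles. Two short alleles in an animal with a long-allele haplotype suggest dropout, although rare recombinants occur.
7. Size a subset by capillary fragment analysis before recording counts as exact, because depth cannot remove a systematic offset.

Any short-read substitute must first be compared with validated amplicon counts in a few dozen animals enriched for longer alleles. Score exact agreement for both alleles, missed alleles, and signed error by length. Where neither DNA nor long reads exist, mark lengths as approximate.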